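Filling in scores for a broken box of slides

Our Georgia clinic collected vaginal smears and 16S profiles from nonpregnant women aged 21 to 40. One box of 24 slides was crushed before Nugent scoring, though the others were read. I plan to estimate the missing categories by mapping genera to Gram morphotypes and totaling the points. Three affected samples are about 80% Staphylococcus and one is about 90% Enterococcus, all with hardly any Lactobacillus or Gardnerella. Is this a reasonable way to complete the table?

Your approach will generally work for Lactobacillus-dominated or Gardnerella-rich samples, but it will put those four at 4–6 when their likeliest category is 0–3. It awards four points for lacking lactobacilli, yet smears from Staphylococcus- and Enterococcus-dominated communities most often score below that. A few rods per field, or other cells read as lactobacilli, could explain this, but neither explanation has been tested.

Let your surviving pairs guide the estimates. Convert all taxon names to match VALENCIA, then give each profile the subtype whose centroid maximizes θ = Σpq / (Σp² + Σq² − Σpq). Here p is the sample's relative abundance, q is the centroid's, and the sums run over taxa. Your four should match IV-C4 and IV-C2, which you should not merge with other IV-C subtypes.

Tabulate blinded scores within each subtype and use the commonest category. If only a woman or two represent C2 or C4, retain 0–3 as a tentative default, noting that outside evidence is limited too. Label every filled value as predicted, and do not interpret it as proof of vaginal health.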